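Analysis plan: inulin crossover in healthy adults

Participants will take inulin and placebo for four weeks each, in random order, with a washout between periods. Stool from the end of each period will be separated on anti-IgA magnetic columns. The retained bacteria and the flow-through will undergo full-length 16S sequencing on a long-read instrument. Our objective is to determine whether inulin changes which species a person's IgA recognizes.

Paired tests on rarefied data would be conventional, but neither pairing nor rarefaction guarantees removal of the original depth gap between fractions, which can shift IgA scores between visits. We will therefore log rel_depth = log2(retained reads / flow-through reads) per specimen before rarefaction. For each species, we will fit score ~ treatment + rel_depth + period + batch + (1 | participant). Because evidence on its magnitude is limited, we will test rel_depth and present treatment estimates with and without it. Should treatments scarcely overlap in rel_depth, we will declare the contrast confounded.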